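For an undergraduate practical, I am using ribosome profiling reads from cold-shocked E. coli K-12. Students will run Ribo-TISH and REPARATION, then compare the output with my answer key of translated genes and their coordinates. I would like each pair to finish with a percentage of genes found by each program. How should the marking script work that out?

The obvious script awards a hit for the right stop codon, which gives full marks to a tiny in-frame fragment. Ribo-TISH produces many such fragments within bacterial genes. Award a hit only when gene and prediction share a strand and overlap by at least 70% of each one's length:

`bedtools intersect -u -s -f 0.7 -r -a key.bed -b student.bed | wc -l`

Express that count as a percentage of the key. Have students also report results with `-f 0.01` and `-f 0.9`. A sharp fall suggests truncated calls, which they can check in a genome browser.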